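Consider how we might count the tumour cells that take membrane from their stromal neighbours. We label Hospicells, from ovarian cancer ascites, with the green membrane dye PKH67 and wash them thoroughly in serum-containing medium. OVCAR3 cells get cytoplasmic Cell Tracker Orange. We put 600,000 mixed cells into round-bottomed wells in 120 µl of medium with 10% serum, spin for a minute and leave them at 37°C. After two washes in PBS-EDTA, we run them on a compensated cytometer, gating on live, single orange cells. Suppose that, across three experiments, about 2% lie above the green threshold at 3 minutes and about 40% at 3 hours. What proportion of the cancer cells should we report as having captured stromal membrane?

We are using green fluorescence as a stand-in for membrane, so we should ask whether free PKH67 could reach the cancer cells through the medium. To explain 40%, a substantial amount would have to leave the Hospicells within three hours. However, its long lipid tails anchor it firmly in membranes, it is poorly soluble in water, and our serum washes remove unbound dye. Carried-over dye would also stain quickly, yet only 2% are positive at 3 minutes. Leakage is therefore an unlikely explanation, while EDTA and singlet gating largely exclude attached Hospicells. We report that about 40% of the cancer cells captured stromal membrane by 3 hours, against a 2% baseline.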